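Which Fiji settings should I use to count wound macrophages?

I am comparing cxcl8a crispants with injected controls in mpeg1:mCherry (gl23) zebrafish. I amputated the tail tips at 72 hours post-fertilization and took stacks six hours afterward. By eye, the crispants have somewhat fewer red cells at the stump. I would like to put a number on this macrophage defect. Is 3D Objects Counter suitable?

No setting will settle this, because gl23 labels some neutrophils too. Losing those alone could produce your apparent defect. Repeat with mpx:GFP (i114) crossed in, and expect roughly one labeled cell in seven at control wounds to show both colors, though you should measure your own fraction. Inspect individual slices. When red and green evenly fill one outline, count that cell with the green-only cells as a neutrophil. Count the remaining red cells, including those with green inclusions, as macrophages, and compare that number between your groups.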